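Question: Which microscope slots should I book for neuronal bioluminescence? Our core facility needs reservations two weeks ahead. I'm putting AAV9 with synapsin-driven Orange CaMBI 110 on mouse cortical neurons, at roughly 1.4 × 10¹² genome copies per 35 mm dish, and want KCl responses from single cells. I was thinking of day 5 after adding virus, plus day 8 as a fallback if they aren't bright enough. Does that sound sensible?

Best answer: Book day 4. At your dose, that one day can matter, because this indicator aggregates when overexpressed and puncta may be widespread by day 5. Affected neurons look reassuringly fluorescent, but they give off little bioluminescence and won't report your KCl. The same dishes would probably be worse on day 8.

You can still use the fallback slot by transducing a second set four days before it.

The timing comes from limited, qualitative experience, so verify it in your cultures. From day 3, take daily high-magnification fluorescence images and tally the cells with dots. You're ready when the fluorescence is even and a spare dish shows luminescence that increases with about 30 mM potassium.

If that dish is too dim, check its appearance before deciding to wait. Weak, uniform cells may benefit from one more day. Dotted cells mean you need a fresh prep, imaged sooner or given less AAV.

Even on day 4, remove dotted cells before looking at responses and report the percentage, or your average will come out too low.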